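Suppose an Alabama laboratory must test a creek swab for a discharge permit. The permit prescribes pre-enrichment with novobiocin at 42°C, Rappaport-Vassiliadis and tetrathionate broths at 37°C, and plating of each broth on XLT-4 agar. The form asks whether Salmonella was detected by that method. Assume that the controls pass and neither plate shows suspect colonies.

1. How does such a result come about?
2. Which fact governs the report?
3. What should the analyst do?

1. Negative plates arise when Salmonella is absent or culture fails to recover it. In southeastern US creek swabs handled this way, relying on the broths can lose a fifth of positives or more, so prevalence surveys should also plate the pre-enrichment directly.

2. The permit fixes the procedure and asks only what that procedure detected. Two negative plates with valid controls answer this fully, without claiming that the creek is free of Salmonella.

3. The analyst should enter "not detected," cite the prescribed method, and submit the form without further plating.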